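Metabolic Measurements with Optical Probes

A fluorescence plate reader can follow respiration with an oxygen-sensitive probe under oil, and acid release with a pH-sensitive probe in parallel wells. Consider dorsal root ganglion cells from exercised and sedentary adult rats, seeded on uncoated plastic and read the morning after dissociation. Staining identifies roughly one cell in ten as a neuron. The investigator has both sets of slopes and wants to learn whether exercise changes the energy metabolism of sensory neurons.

A well's signal weights each cell by its metabolic activity, and sensory neurons are far larger than their neighbors. They can therefore dominate acid release as well as respiration. Purifying them because they are outnumbered may needlessly sacrifice the largest ones. Direct evidence is limited, so test the attribution on your own instrument.

For each probe, seed extra wells and rinse them repeatedly with medium soon afterward. Most neurons detach, while other cells grip the plastic. Choose the timing by pilot staining. Read rinsed and intact wells together the next day, both at rest and under identical stimulation. Then count cells with NeuN and DAPI, making sure that plenty of non-neuronal cells survived rinsing.

Convert the signals to background-corrected rates and calculate, for each probe:

Non-neuronal share = (rinsed rate / intact rate) × (non-neuronal count in intact wells / non-neuronal count in rinsed wells).

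If this share is too small to explain the exercise effect, retain the mixed culture, normalize to nuclei, and confirm similar neuronal proportions between groups. Otherwise, enrich the neurons or report whole-culture rates.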